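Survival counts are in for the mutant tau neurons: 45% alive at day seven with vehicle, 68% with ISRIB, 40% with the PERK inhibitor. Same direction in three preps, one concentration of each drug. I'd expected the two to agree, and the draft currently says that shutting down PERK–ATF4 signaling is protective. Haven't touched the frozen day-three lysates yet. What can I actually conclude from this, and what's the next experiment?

You can conclude that ISRIB improves survival at this concentration, but not that shutting down PERK–ATF4 is protective, so reword the draft. The drugs could disagree for three reasons.

- The inhibitor may be toxic or wrongly dosed. GSK2606414, for example, also hits RIPK1 and KIT.
- Full PERK blockade may remove protection that ISRIB spares. In ER-stressed neurons, ISRIB can partly restore translation yet leave ATF4 high, though this varies and needs checking in yours.
- Another eIF2α kinase, such as GCN2 or PKR, may drive the response.

Blot the day-three lysates first for ATF4, phospho-eIF2α, total eIF2α and PERK activation. If only ISRIB lowers ATF4, suspect underdosing or another kinase. If both do, toxicity or excessive blockade is likelier. If only the inhibitor does, ISRIB is probably protecting with ATF4 still on, so check translation by puromycin labeling.

Then run survival dose responses for both drugs in mutant and control neurons. Naming PERK or ATF4 in the claim will take a knockdown.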